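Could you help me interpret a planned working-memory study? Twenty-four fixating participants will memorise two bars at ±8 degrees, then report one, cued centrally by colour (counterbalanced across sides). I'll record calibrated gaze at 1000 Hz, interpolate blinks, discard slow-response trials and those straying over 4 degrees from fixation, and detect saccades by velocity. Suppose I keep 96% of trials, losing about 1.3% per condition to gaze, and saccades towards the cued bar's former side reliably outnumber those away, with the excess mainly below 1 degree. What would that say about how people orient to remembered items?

It would indicate that selecting a remembered item orients attention towards its former location, expressed during fixation mainly as a bias in microsaccades. The central, counterbalanced colour cue gives no directional information itself, so the direction must come from memory. Shifts below 1 degree also fall far short of the bars' 8-degree positions.

Could the 4-degree cutoff be hiding full looks back? It would remove them, but it costs only about 1.3% of trials per condition. Even if every one were a look at the target's location, such looks would be rare, and the bias in the retained 96% would stand. Your participants would be orienting towards remembered items while rarely refixating their locations.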